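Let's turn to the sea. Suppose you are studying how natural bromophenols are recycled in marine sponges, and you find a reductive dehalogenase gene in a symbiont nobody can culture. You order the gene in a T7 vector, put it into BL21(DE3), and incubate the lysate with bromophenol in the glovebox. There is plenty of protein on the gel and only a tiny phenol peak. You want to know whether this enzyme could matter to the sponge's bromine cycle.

You can't tell yet, because that peak also reflects how well E. coli built the enzyme. Each molecule needs cobalamin and two iron-sulfur clusters, and empty protein stains just as well.

Among ordinary strains, your best opening move is DH5α, with the gene under trc. Yes, I mean the cloning strain. Even on its own B12 transport, it can give substantially more activity than BL21(DE3).

Next, add the uptake genes btuCEDFB on pRSFDuet. You will object that this is a T7 vector and DH5α has no T7 polymerase. Nevertheless, it can about double cobalt content and activity. Perhaps a little stray transcription from many copies is enough, though that is conjecture.

The evidence here is slim, and your marine enzyme may behave differently. So take a known dehalogenase, give both hosts the same plasmids, include an empty helper vector, and compare product per amount of cells. Make your sponge enzyme in the winner, purify it anoxically, and divide its specific activity by its cobalt per molecule. Now you have an estimate of what the loaded enzyme can do.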